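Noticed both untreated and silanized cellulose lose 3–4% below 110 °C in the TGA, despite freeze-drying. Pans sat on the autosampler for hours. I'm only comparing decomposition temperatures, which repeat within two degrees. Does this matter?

No, this doesn't matter for your comparison. A loss of 3 to 4% below 110 °C is normal for adsorbed water. Freeze-dried cellulose readily picks up that much during hours in room air, and silanized cellulose usually does too. The water leaves well before decomposition begins, and repeatability within two degrees is good, so there is no need to rerun anything.

Just check how you define decomposition temperature. The derivative peak and extrapolated onset are essentially unaffected, but the temperature at 5% or 10% loss will be misleadingly low if the water counts towards it. For those values, and for char yield, set the mass on the plateau at about 120 to 150 °C to 100% and recalculate from your existing curves.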